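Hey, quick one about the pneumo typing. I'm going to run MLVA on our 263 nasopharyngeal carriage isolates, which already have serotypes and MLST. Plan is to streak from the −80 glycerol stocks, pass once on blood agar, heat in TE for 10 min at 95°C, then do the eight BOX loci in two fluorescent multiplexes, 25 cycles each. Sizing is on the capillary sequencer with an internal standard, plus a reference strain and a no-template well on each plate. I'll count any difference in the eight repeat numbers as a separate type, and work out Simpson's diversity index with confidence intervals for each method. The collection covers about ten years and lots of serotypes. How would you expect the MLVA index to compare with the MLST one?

Both indices will come from the same 263 isolates, so the mix of years and serotypes is shared. What differs is the marker: MLST reads seven slowly changing housekeeping fragments, whereas BOX repeat numbers generally change faster and can split a sequence type. I need to ask whether handling or measurement could create extra splits, since those would inflate only MLVA.

Could repeats change in culture between the MLST work and this run? They can in principle, but a new variant would have to take over the sampled growth, or found the colony picked, in many isolates. Recovery from frozen stocks and one passage give very little opportunity, and BOX repeats are long units that are much less prone to slippage than microsatellites. I would expect a negligible contribution.

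Sizing errors might not cancel perfectly either, because the internal standard differs from the amplicons in sequence and dye. With every difference counted as a new type, miscalls would matter. But the repeat unit is about 45 bases, while sizing errors are typically a few bases. A consistent offset preserves the groupings, and the reference strain would expose drift between plates. I would simply repeat any failed locus before scoring it, so that dropout does not become a type.

I expect the MLVA index to be similar to or slightly higher than the MLST index, with both close to one. As rough estimates, MLST might give 0.96 to 0.99 and MLVA 0.98 to 0.995. MLVA should yield noticeably more types by splitting common sequence types, while occasionally merging others, but such a diverse collection leaves little room for the index to rise. The confidence intervals may well overlap, and I would run it as planned.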